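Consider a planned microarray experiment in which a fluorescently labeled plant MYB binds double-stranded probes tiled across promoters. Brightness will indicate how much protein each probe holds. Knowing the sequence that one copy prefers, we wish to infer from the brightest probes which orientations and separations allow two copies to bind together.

Bright probes are enriched for whatever sequences the protein binds. For N bound dimer sites, the expected consensus-pair count is N × a × b, where a is the chance that one half matches and b is the chance that its partner then matches too. Counting assumes both halves keep the monomer's preference. If one prefers different bases, b approaches zero and even abundant sites vanish. This happens with AtMYB2's everted 0–1 bp sites in DAP-seq, so the array warrants checking. Therefore learn unconstrained full-length matrices by SELEX, scan bright and shuffled probes, and test whether changing any altered half cuts matches severalfold. Keep counts for wide gaps, and meanwhile leave unenriched tight gaps unresolved.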